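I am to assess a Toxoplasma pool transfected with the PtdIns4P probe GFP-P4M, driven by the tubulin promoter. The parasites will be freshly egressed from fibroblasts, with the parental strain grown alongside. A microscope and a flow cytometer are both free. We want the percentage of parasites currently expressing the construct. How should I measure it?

Autofluorescence is the obvious worry, but the parental strain will show me where background ends.

More interesting is that a plentiful label binds a working part of a living cell, and so may change what it displays. Certain multicopy fluorescent markers nearly erase the premature skin ridges being scored in lin-42 mutant nematodes, possibly because their extra promoter copies soak up a necessary factor. In Toxoplasma, strongly expressed P4M can create its own bright apical spot, probably by sequestering the lipid. This cluster of undersized vesicles holds dense granule cargo, passes for the Golgi and leaves growth normal. A lipid map would need a weaker or dimmer probe, with cargo staining compared against probe-free parasites.

To mislead me, though, the disturbance has to reach the quantity I report. I am only counting expressers, and a parasite contains GFP whether or not its vesicles cluster. I'll filter out host debris, run both populations through the cytometer, set the gate on the parent and report the percentage above it.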